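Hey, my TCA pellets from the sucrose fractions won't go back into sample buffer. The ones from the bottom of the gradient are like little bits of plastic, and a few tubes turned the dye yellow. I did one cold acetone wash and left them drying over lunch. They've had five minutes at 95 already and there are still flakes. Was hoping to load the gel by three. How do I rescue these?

They're most likely overdried, with leftover TCA turning the dye yellow. Both are usually fixable within an hour.

- Fix the pH first, because acidic pellets dissolve poorly. Add 1 M Tris base, 1 µl at a time, until the yellow tubes turn blue.
- Double the volume of the stubborn samples with sample buffer, crush the flakes with a pipette tip, and bath sonicate for 5 to 10 minutes. Then shake at 50 to 65 °C for 15 minutes. More boiling can aggregate membrane proteins.
- If flakes remain, add solid urea to about 6 to 8 M (roughly 25 mg per 40 µl) and shake for 20 minutes at no more than 37 °C.

Bring all fractions to the same volume, spin for two minutes at top speed and load the supernatants. Any remaining pellet means that lane is underrepresented, so keep it and don't quantify from that lane, as losses at the bottom exaggerate the raft share. If you have unprecipitated bottom fractions, they're often concentrated enough to load directly, allowing for the volume difference.

Next time, wash twice with cold acetone and air dry for only five minutes or so.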